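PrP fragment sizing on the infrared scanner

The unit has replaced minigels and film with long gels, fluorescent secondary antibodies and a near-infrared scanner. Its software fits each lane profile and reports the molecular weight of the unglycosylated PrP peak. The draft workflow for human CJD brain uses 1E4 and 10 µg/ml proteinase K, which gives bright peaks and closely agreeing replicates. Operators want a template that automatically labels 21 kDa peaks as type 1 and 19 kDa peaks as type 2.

1. Disable automatic labels for the draft workflow. At 5–10 µg/ml proteinase K, the main species seen by 1E4 in type 1 brain can measure 19 kDa. Largely protease-sensitive abnormal PrP can do the same. This comes from the digest and antibody, so sharper separation and reproducible sizing cannot remove it.

2. Give each specimen six equally loaded lanes, digested at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C. The peak that identifies the type is the one that outlasts doses above 25 µg/ml, and it may be larger than the early peak.

3. Prepare the same six lanes for type 1, type 2 and non-CJD controls. Scan one membrane set with 1E4 and another with 3F4 to obtain independent confirmation.

4. Restrict the template to doses where the controls return 21 kDa, 19 kDa and background, respectively. This is the essential setting, and it will generally admit only 50 µg/ml or more. Do not relax it to gain brightness.

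5. Overlay each specimen's profiles. Allow a type 2 label for an enduring 19 kDa peak also seen with 3F4. Allow type 1 when a 21 kDa peak takes over. Flag a possible mixture only when both endure, since a transient doublet can come from type 1 alone.

6. Leave the label empty if the peak collapses near 25 µg/ml and 3F4 stays flat. Refer the case for PRNP sequencing and immunohistochemistry beside non-CJD tissue, because protease-sensitive PrP^Sc is possible. Flag a five-step 1E4 ladder separately as possible variably protease-sensitive prionopathy.

7. Export older low-dose scans with their size, antibody and digestion settings, marked "type undetermined". They cannot support even a tentative type 2.

8. Repeat the control series after changing enzyme lot, buffer or tissue load, as each may move the cutoff. The shift has limited published support and an unknown frequency, so use your type 1 overlay to check for it locally.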